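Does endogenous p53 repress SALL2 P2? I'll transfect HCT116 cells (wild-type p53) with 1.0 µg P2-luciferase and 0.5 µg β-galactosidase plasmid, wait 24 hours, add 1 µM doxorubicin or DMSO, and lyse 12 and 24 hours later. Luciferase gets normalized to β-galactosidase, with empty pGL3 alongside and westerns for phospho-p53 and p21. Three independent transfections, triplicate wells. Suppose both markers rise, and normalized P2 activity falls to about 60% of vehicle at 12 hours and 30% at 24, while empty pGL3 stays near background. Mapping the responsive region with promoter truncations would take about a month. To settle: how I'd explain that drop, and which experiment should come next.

Your treated and vehicle wells differ in more than p53 activity. At 1 µM, doxorubicin intercalates into DNA, poisons topoisomerase II and disturbs transcription broadly. The rise in phospho-p53 and p21 shows that p53 responded and that transcription hasn't shut down, but it doesn't connect p53 to P2.

Normalization would cancel a general effect only if both reporters responded alike. Firefly luciferase turns over within a few hours, whereas β-galactosidase is much more stable and has accumulated for a day before you add drug. An equal cut in their synthesis therefore lowers luciferase first, giving a ratio that falls progressively, just as yours does. The viral promoter that usually drives β-galactosidase can also respond to DNA damage, and a twofold rise in that denominator would alone take you to 50%. These effects could plausibly supply much of your drop. Empty pGL3 can't exclude them, because a signal near background has no room to fall.

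I'd describe the result as doxorubicin lowering normalized P2 activity while activating p53, with p53 dependence still untested. Before spending a month on truncations, inspect the raw readings for each enzyme, then repeat the experiment in isogenic p53-null and wild-type HCT116, or with p53 knockdown. Include an active, unrelated promoter driving the same luciferase, and a nutlin-3 arm to activate p53 without intercalation. If the drop is selective for P2, is reproduced by nutlin and largely disappears without p53, go ahead with mapping. If it persists without p53, truncations would be mapping a different drug response or an artefact.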